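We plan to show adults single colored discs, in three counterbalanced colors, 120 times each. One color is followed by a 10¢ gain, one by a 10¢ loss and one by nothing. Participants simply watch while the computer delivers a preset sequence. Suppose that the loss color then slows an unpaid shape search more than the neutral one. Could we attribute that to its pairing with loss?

Whenever a stimulus is labeled as bad, I check whether responding to it makes things better, because reducing a penalty can act as a reward. In search training where a hit costs 10¢ and a miss costs 20¢, finding the loss color saves money, which is probably why it later captures attention.

That needs an outcome that depends on what the participant does. Your sequence is preset, so someone who studies the disc loses exactly as much as someone who ignores it. There is no saving to reinforce attention.

So yes, a reliable difference would support capture by a color that predicts loss. Keep the training as planned, and make the ordinary comparison against your equally exposed neutral color.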